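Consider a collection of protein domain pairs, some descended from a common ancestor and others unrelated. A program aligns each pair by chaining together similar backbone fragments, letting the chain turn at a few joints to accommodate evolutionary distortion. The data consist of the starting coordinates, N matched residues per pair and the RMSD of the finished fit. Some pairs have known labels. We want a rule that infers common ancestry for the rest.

The natural first move is to classify on N and the reported RMSD. To see what this loses, write that value for matched Cα positions a and b in fragments k:

N × RMSD²(bent) = Σₖ min Σᵢ∈ₖ ‖aᵢ − Rₖbᵢ − tₖ‖².

Each fragment chooses its own rotation Rₖ and translation tₖ. For fixed matches, the sum is therefore unchanged however the fragments are rearranged in space. Yet helices and hairpins recur in unrelated proteins, so arrangement carries much of the evidence for ancestry. Penalties reduce the number of joints, but each surviving joint still erases some of that evidence.

To restore it, keep the matches and force all fragments to share one transformation. Center the original matched coordinates, decompose Σbᵢaᵢᵀ = USVᵀ, and set R = V diag(1, 1, det(VUᵀ)) Uᵀ. Then, omitting no pairs,

RMSD(rigid) = √(Σ‖aᵢ − Rbᵢ‖²/N).

Call homology when RMSD(rigid) − mN is low, learning m and the threshold from labeled pairs. The size of the gain is not well documented, so compare both versions' true negative rates at equal sensitivity on held-out superfamilies.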